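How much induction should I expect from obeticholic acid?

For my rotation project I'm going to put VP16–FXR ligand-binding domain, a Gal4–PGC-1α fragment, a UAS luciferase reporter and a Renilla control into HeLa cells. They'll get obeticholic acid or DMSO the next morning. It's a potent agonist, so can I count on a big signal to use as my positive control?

Best answer: Expect no apparent induction. In HeLa cells, that pair responds to obeticholic acid only when you also transfect RXR, FXR's dimer partner. It's easy to omit because Gal4 already binds the DNA, but a flat result would make a good agonist look inactive.

Put DMSO and agonist wells side by side with and without unfused RXR, keeping total DNA equal. Add an empty VP16 plus RXR control, and look at baselines too. Once you see the FXR-dependent response, keep the lowest effective RXR dose and call your readout recruitment in the presence of RXR.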